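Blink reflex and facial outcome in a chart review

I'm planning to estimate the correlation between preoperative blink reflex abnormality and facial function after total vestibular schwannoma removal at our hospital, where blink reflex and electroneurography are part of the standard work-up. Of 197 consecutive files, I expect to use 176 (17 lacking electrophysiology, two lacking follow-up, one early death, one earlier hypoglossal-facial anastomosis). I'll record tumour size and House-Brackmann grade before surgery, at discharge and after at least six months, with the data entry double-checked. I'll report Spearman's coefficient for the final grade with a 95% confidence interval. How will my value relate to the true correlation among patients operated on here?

Let's put the 176 patients we analyse beside the 197 we want to describe and ask what else separates them. We lose 21, about 11%, mostly for missing electrophysiology. Those patients might be older, or have had large tumours needing urgent surgery. But a different average age or tumour size does not by itself bias a correlation much. We would need to lose a good part of the range, or patients in whom blink reflex and outcome relate quite differently.

As a rough illustration, if the correlation were 0.4 in our sample and zero in those excluded, with similar means and spread, the overall value would be about 0.36. Our 95% interval will be roughly ±0.13, so even that sharp contrast matters little. Testing is routine and precedes the outcome, and only two patients lack follow-up, which makes strong selection unlikely. We can compare tumour sizes and grades in the excluded files to confirm this.

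We might also worry that large tumours cause both abnormal reflexes and poor outcomes. They probably do, but that contributes to the true correlation in our hospital just as it does in our sample. It would matter if we claimed that the reflex predicts outcome independently of size.

So we should expect our coefficient, calculated with allowance for tied grades, to lie close to the true correlation for patients having total removal here. Any selection bias is probably a few hundredths, and the confidence interval should fairly represent the main uncertainty, which is sampling error.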